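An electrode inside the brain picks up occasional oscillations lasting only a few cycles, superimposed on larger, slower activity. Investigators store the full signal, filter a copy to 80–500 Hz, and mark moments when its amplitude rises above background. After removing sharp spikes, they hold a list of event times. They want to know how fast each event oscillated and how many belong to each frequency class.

Model a burst as a sinusoid under a Gaussian envelope with standard deviation σ. Its amplitude spectrum has standard deviation 1/(2πσ), about 11 Hz when σ is 15 ms. A 70 Hz burst therefore retains roughly two-thirds of its peak spectral amplitude at 80 Hz. Filtering removes the peak but passes this tail, which can trigger detection and mimic a ripple. It follows that frequency must be read from the unfiltered spectrum at the event time. Search 60–500 Hz after handling line noise, and count peaks below 80 Hz separately as gamma.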